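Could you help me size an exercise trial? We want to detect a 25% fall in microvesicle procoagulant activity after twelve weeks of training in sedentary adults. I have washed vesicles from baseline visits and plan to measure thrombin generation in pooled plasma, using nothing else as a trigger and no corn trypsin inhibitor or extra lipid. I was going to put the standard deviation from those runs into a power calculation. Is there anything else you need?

Vesicles from generally healthy adults barely overcome the plasma's tissue factor pathway inhibitor (TFPI). Despite your two omissions, many curves may stay unfinished, and late-starting duplicates can disagree badly. Your standard deviation would partly reflect assay failure, while excluding those samples would cut off the low values you hope training produces.

Fix the measurement first. Collect a pool in citrate tubes chosen for low contact activation, such as Sarstedt Monovette 0.106 M, discarding the first tube. Spin it twice and freeze aliquots. Before each run, incubate it with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, including the calibrator plasma. Begin at 100 µg/mL and titrate.

Use 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Warm for 10 minutes, add calcium and substrate, and record for 90 minutes. Validation is limited, so confirm that your weakest samples finish and treated blanks remain flat.

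Then estimate the standard deviation of log peak thrombin, power for a difference of ln(0.75), and keep identical assay conditions throughout the trial.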